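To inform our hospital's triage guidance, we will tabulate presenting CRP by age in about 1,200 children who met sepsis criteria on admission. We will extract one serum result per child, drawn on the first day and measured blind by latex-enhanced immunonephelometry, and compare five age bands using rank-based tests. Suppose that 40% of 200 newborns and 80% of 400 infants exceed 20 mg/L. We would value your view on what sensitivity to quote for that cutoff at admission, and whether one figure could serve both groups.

Let's follow the CRP. Infection triggers cytokines, the liver responds, and serum levels start rising after roughly six hours, peaking at around two days. Little crosses the placenta, so a newborn's CRP is essentially its own. It is cleared with a half-life of about 19 hours, stays in the serum when blood clots, and is stable during routine handling. Nephelometry measures 20 mg/L comfortably, so we have no loss along this route likely to halve positivity in one age group.

What we leave behind is the CRP that has not yet been made. Newborns may be sampled earlier in their illness, and that could explain a substantial part of the gap. It would matter if we claimed that their livers respond more weakly. But triage staff face that same early sample, so timing belongs in the sensitivity we want, provided these first-day draws reflect our usual admission bloods.

Finally, we turn concentrations into counts. We have 80 of 200 newborns and 320 of 400 infants above the cutoff. Pooling gives 67%, which substantially overstates detection in newborns, understates it in infants, and shifts with the age mix.

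We should quote separate admission sensitivities: 40% for newborns, with a 95% interval of roughly 33 to 47%, and 80% for infants, roughly 76 to 84%. One figure cannot serve both. Among children meeting our sepsis criteria, the cutoff misses three in five newborns and one in five infants, so a low CRP should not rule out sepsis or delay treatment in either group.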